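Surface biotinylation is meant to measure how much of a protein reaches the outside of a cell, by tagging its exposed lysines. The mouse channel protein TMC1 can arrive there and still label poorly, probably because its lysines lie against the membrane or are tied up in salt bridges. Its human counterpart labels well.

In general, signal is abundance multiplied by ease of detection, and very similar molecules can differ sharply in the second factor.

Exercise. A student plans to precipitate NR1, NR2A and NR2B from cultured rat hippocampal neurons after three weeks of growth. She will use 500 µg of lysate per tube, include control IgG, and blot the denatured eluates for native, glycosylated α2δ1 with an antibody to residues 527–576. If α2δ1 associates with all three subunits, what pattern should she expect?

Solution. Three separately selected populations are being judged through the same site. Their signals will track their amounts only if that site is equally readable in each. The internal epitope stands in for the lysines, and the bound pools for the two species' channels. She might see three bands, but any poorly recognised pool will give a faint or empty lane, exaggerating selectivity. The analogy cannot say which, and the mechanism must differ, since her proteins are unfolded.

Limited evidence from mouse periaqueductal gray supplies a candidate pattern. There, this antibody finds α2δ1 in the input and with NR2A but scarcely with NR1 or NR2B, whose pools may carry different sugars. To find out whether her cultures do this, she should divide every eluate and also blot for the α2 N terminus and δ1, with input and IgG lanes each time. If the association is shared, both probes should reproducibly exceed IgG for all three subunits.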